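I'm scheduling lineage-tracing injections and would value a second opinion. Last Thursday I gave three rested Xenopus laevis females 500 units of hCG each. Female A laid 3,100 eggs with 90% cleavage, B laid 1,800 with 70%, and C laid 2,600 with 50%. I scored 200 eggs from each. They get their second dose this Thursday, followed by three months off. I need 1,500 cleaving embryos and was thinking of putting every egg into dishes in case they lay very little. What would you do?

You are unlikely to run short of eggs. Although oocytes take weeks to grow, the ovary keeps a stock at every stage, and last Thursday's ovulation should not noticeably limit this one. Put your safety margin into fertilisation, because using last week's percentages will probably overstate the embryos you get per dish.

First, carry your egg counts forward unchanged, for about 7,500 in total.

Second, multiply each cleavage proportion by 0.65. That gives about 0.59 for A, 0.46 for B and 0.33 for C.

Third, work out the inseminations as E / (0.65 × p), where E is the embryo target and p is last week's proportion. For 500 embryos from each female, you need roughly 860 eggs from A, 1,100 from B and 1,540 from C. That totals 3,500, whereas the old percentages would suggest about 2,300. So have around one and a half times the dishes and sperm ready. You need neither every egg nor another donor to reach the target.

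Fourth, keep the three clutches apart. These forecasts are averages, and even A could fail on the day.

Fifth, look for cleavage as early as you can. If you are heading below 1,500, fertilise more fresh eggs from whichever female is doing best.

Finally, start building your own multiplier. I am more confident about the egg numbers than about the drop in cleavage, which may be nearer a fifth than a third. The evidence comes from young, well-fed frogs in one colony, and applying it to a rate like A's is an extrapolation. Across several cycles, divide mean cleavage at the second dose by mean cleavage at the first. Include rested females with the same sperm on the same day, so that a poor sperm preparation is not blamed on re-induction.

Do make sure your ethical approval covers both doses, since the second ovulation adds to the temporary stress response, and keep the full rest afterwards.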